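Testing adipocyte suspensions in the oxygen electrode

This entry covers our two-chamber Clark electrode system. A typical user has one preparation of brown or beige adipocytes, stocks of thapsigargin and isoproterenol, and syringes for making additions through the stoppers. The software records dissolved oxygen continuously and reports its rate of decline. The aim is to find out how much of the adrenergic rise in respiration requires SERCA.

Most people would first incubate the cells with thapsigargin on the bench, load them, and compare slopes before and after isoproterenol. However, thapsigargin can speed up resting respiration without changing the stimulated rate. The step between the slopes then shrinks and looks like inhibition, while the cause goes unrecorded. Use this sequence instead.

1. Load equal amounts of untreated cells in medium with glucose and 2% fatty-acid-free albumin. Record a steady rate, B, in each chamber. This matters most, because it is your only reference from before the drug.
2. Add 5 μM thapsigargin to one chamber and vehicle to the other. Follow both for about an hour and record D, so that D − B reveals the drug's own effect. Reoxygenate as needed so that oxygen never limits respiration.
3. Add 100 nM isoproterenol and record the peak rate, P.
4. Add oligomycin to test whether the response is ATP-linked, then antimycin A to reveal non-mitochondrial consumption.
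5. Repeat with independent preparations and plot the entire rate traces. From group means, calculate the sensitive fraction as 1 − (P − B)drug / (P − B)vehicle. Do not subtract a thapsigargin-only chamber, even if you add the drug last, because that assumes the two effects add together.
6. Consider dependence only when P − B falls in cells that remain healthy. A fall confined to P − D is explained by the higher resting rate.
7. Titrate FCCP in a parallel sample to look for a respiratory ceiling. Confirm with SERCA2 knockdown and 20 μM BAPTA-AM, since albumin may bind thapsigargin. Remember that another pathway could compensate.
8. Inhibit ATGL and HSL together as a positive control, to show that the setup detects a real loss.

The evidence for the resting shift is narrow and comes from cultured mouse UCP1-knockout brown adipocytes, so examine step 2 for every new cell type.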